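The software I've been reading about is meant to play people's speech back with the natural scatter of their vowels removed. Even at its strongest setting, roughly half can remain, probably owing to tracking and filtering errors. Speakers who keep correcting themselves might thus still be doing it by ear. What I take from this is that asking for none of something doesn't ensure getting none, and a keen detector may respond to what's left.

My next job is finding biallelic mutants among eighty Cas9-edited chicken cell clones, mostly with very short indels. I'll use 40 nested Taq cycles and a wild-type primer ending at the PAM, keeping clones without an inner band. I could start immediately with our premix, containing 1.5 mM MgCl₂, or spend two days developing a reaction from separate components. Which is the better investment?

Calling my primer "wild-type-specific" is like trusting that software setting. Some priming on indels may survive, and forty cycles make a very keen listener, so I could throw away the clones I want. The mechanisms are unrelated, and the fix has to come from PCR experience.

I'll take the two days. Using wild type and known one-base mutants, I'll test an annealing gradient alongside 0.75–1.5 mM MgCl₂. Heat can rescue ordinary premix at 16–30 cycles, but not in every lab's hands. The narrow 0.8–1.0 mM window can hold for 40–45 cycles in mice, so I'll sample it closely to see whether it transfers. Before screening, I want blank mutants, three wild-type positives, and a band from 1% wild type.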